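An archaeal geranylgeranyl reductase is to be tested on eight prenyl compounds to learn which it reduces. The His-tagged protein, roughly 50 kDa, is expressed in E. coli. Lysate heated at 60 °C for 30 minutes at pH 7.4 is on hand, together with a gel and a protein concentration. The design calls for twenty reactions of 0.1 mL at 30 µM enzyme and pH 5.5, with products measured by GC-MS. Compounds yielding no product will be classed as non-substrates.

A hasty screen would class some accepted compounds as non-substrates, because it would confuse enzyme added with enzyme still in solution.

To a first approximation, product equals turnover rate × time × enzyme added × the fraction remaining soluble and active. A blank trace implicates the substrate only if that fraction is substantial. The gel and concentration were obtained at pH 7.4 and cannot tell us its value at pH 5.5, where the heat-enriched reductase can largely precipitate. The evidence is limited and the cause is unproven, but affinity-purified enzyme tolerates the shift. It follows that we should replace the heat step, even though purity is unimportant.

The amount follows from mg = µM × mL × kDa / 1000, giving 30 × 2 × 50 / 1000 = 3 mg. At roughly 0.15 mg per millilitre of optimized autoinduction culture, that requires 20 mL, plus a margin.

Lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C. Clarify, capture on a little cobalt or nickel resin, and wash with neutral buffer. Since acidic elution lowers recovery, elute at pH 7.4 in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. This carries stripped metal along, but avoids imidazole, which can interfere with product derivatization and recovery.

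Acid therefore enters only at assembly. Combine 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and incubate at 37 °C for 80 minutes. Measure the final pH, because the eluate contributes buffering.

Finally, the unknown fraction must be checked before the batch is committed. Hold an aliquot at the final pH, concentration and temperature for 80 minutes, centrifuge, and compare supernatant with pellet by SDS-PAGE. Confirm turnover of a known substrate. A blank trace then becomes evidence about the compound.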